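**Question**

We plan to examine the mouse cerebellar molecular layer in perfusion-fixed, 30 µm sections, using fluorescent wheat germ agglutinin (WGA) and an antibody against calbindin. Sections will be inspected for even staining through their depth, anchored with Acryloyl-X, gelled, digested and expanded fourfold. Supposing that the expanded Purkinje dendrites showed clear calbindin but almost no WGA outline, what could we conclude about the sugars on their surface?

**Model answer**

Poor penetration is the obvious worry, but the inspection through the section's depth would already have excluded it.

The real difficulty is that absence would be judged after a harsh treatment, with a different molecule as the control. Digestion and washing remove loosely attached components first, so a sturdy control can survive while the component of interest disappears. Similarly, proteins joined by opposite charges can part during gel filtration, as salt and dilution undo their binding, and so be mistaken for non-partners.

Here the antibody is the sturdy control. Acryloyl-X links amines to the gel, and WGA, being poor in lysines, probably often escapes attachment. The image could therefore understate WGA binding, and we could not conclude that the dendrites lack its target sugars.

WGA can be poorly retained however bright it starts, and antibody retention says nothing about it. Findings vary between labs, so check by comparing integrated, background-subtracted WGA signal from one anatomical volume before and after expansion at matched settings.

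Design the experiment around biotinylated WGA, starting at 5–20 µg/mL. Wash, add acrylamide-modified streptavidin at 10–20 µg/mL overnight, and wash again before anchoring and gelation, so that the pattern is polymerized into place. After digestion, remove the protease and develop with 1 µM biotin-coupled fluorophore. If label loss was responsible, outlines should appear that are absent from a no-WGA control.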